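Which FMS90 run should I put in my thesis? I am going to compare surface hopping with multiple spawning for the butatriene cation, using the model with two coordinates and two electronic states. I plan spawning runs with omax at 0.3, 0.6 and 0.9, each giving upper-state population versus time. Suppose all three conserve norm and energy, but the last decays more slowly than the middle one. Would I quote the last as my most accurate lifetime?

Every population curve from FMS90 depends on children passing two opposite tests governed by the same omax. At the spawning point, overlap with the parent must be greater than omax. Following back-propagation, overlap with the existing basis must be smaller than omax. Your three runs are therefore not a ladder of increasing accuracy.

At 0.9, the parent test turns away useful children, and in this model the lifetime comes out artificially long. Going to 0.1 also slows the decay, through the redundancy test. Neither loss shows up in norm or energy conservation, so passing those checks doesn't rescue the slow run.

Use 0.6, which is free of this extra slowdown and lies in the sensible range of roughly 0.4–0.6. Then redirect your effort to the thresholds that do converge. Set poptospawn to 0.01 or less to avoid trapping, and keep reducing csthresh on the same initial conditions until the curve stays put, because high values slow this model's decay sharply. Put that final curve beside surface hopping in your thesis.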